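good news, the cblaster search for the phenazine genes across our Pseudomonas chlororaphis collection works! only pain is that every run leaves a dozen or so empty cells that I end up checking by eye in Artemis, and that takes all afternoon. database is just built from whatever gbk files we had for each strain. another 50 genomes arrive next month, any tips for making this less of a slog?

I'd reannotate every genome the same way and rebuild the database before adding the new 50. Local cblaster searches only see annotated proteins, so mixed GenBank files can leave empty cells where a gene was missed or marked as a pseudogene.

1. Run all the assemblies through one version of Bakta, or Prokka if it's already installed, with unique locus tags and contig names. Try a few strains you've already checked in Artemis first, to see whether their blanks disappear.
2. Rebuild with cblaster makedb and repeat the search. The defaults of 30% identity and 50% coverage are already generous for phenazine genes within one species, so loosening them is unlikely to help.
3. Script a tblastn search of the same proteins against the assemblies, reporting identity, coverage, coordinates and contig length. An intact, full-length hit suggests an annotation miss, while a partial hit at a contig end suggests an assembly break. Genes stranded on another contig can also fail cblaster's clustering rules.
4. Save Artemis for internal stops and frameshifts, and map the reads back if an apparent loss matters, especially in Nanopore-only assemblies.

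Some blanks may be real. In particular, phzO and phzH vary between strains, whereas a gap within the core operon deserves a check. Keep your verdicts in a file by strain and gene so you never inspect the same cell twice.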